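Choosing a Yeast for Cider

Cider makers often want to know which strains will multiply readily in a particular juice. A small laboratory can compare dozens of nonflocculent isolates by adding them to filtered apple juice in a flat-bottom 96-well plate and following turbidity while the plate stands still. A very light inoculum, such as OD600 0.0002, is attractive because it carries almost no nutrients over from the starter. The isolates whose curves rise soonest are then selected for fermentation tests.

Such a ranking is dependable only if the yeast cover the bottom of each well evenly. Widely spaced cells develop into compact spots with clear plastic between them. An isolate may then appear vigorous because its spots lie under the beam, or sluggish because light slips past them. Accurate cell counting cannot remove this variation.

To limit carryover, wash the log-phase starter in juice. Measure it in a standard spectrophotometer against a juice blank, dilute to about OD600 0.01, and fill wells to 200 µL. The heavier seeding promotes a confluent layer, and the volume discourages mounds. Record at intervals of 15–30 minutes without agitation, which may aggregate the cells.

These settings come from limited work in laboratory media and need confirming in juice. Set up densities on either side of 0.01, at least in quadruplicate, and examine the wells after roughly a day. Select the lightest seeding that yields both a smooth layer and closely matching curves. If oxygen supply might affect the ranking, check it in shaken flasks.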